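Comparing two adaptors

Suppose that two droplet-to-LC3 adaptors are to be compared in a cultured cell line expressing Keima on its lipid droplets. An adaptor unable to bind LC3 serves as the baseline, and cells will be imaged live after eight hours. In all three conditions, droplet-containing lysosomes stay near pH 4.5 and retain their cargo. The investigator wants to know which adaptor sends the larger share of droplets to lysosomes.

A pH reporter tracks delivery when delivered cargo becomes acidic and stays in the cell. This needs checking in settings such as tethered HepG2 cells, where lysosomal acidity signals fall, triglyceride is exported and an undercount is likely.

Here the lysosomes hold both their pH and their contents in every condition, so delivered Keima shifts fully and remains countable. Ordinary thresholding is appropriate. Apply a single ratio cutoff throughout, divide positive droplets by total droplets, and choose the adaptor with the larger rise over baseline across replicates.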